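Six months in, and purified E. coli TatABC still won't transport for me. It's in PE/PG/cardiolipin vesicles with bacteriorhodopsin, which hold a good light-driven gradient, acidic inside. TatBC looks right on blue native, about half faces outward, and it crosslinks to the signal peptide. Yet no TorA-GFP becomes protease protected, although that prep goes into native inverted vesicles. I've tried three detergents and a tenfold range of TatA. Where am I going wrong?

Your vesicles are probably missing MPIase, an inner membrane glycolipid that appears to recruit Tat precursors. Native vesicles have it, but you can't rely on commercial lipids or detergent extracts to supply it.

Get purified E. coli MPIase and make liposomes with 25% each of MPIase and dioleoylglycerol relative to phospholipid. Mix your proteoliposomes with these 4:1 for 5% each, freeze, thaw and sonicate three times, then extrude at 400 nm. This isn't widely replicated, so include dioleoylglycerol-only, dark and twin-lysine controls. Score protected precursor, since you have no signal peptidase.

I'd also consider these causes:

- Purified TatA may be inactive or unable to assemble with TatBC, which adding more won't fix. Try co-expressed TatABC, solubilised in digitonin or GDN with minimal purification.
- The electrical potential may be too small. An acidic lumen only demonstrates a pH gradient, whereas transport in E. coli vesicles depends largely on voltage. Check with oxonol VI, omit any valinomycin and replace chloride with a less permeant anion such as gluconate.

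Measure the voltage while sourcing MPIase, since that takes an afternoon. If MPIase doesn't help, solubilise your active native vesicles in octyl glucoside and reconstitute the whole extract with bacteriorhodopsin, again adding MPIase, alongside a Tat-deleted control. If it transports, fractionate to find where activity disappears. If it fails despite a good potential, suspect the reconstitution, and try fusing native vesicles with your liposomes. Fusing TatA liposomes with native TatBC-only vesicles also tests your TatA, though only a rescue is conclusive.

I'd stop screening detergents and give this two months, while moving your biological question into native vesicles with tunable Tat expression.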